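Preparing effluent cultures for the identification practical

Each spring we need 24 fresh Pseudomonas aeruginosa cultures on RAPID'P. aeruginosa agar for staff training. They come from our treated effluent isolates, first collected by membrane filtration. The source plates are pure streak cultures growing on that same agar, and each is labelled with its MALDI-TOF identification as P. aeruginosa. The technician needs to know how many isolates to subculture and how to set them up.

Most people would simply streak 24 isolates for 24 cultures, and here that is correct.

1. Check what the source plates are. Extra picks are needed when presumptive colonies come straight off effluent membranes, because about a quarter fail on direct contact with this agar, nearly all of them other species. Our isolates already grow on the bare agar and have been identified, so that loss does not apply.
2. Choose 24 isolates, with only your usual spare or two for accidents. The allowance of 1.5 picks per isolate used for primary membranes would waste plates.
3. Accept them whatever their shade. Brown tints are normal in effluent P. aeruginosa. A purely blue or green colony would be doubtful on a primary membrane, but identity is settled here.
4. Streak one well-separated colony from each and incubate at 41.5 °C for 21 ± 3 hours. Essentially all should grow.
5. Inspect for purity and issue the plates. A further confirmation round is unnecessary because no unidentified background organisms remain to be screened out.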